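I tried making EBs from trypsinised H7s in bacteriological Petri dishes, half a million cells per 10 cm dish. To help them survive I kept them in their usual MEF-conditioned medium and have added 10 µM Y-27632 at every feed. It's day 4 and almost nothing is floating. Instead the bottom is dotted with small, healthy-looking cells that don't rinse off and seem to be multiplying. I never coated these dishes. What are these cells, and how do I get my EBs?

They're almost certainly your H7s, probably still largely undifferentiated. In conditioned medium with continuous Y-27632, sparse hES cells can attach even to bacteriological plastic and keep growing as separate cells. The medium probably supplies attachment factors, while blocking ROCK both permits attachment and relaxes the myosin II that their E-cadherin junctions depend on. At your density they also met the dish before they met each other. Carried-over MEFs would be large, flat and non-dividing, and an OCT4 stain will settle any doubt.

Start again from a healthy culture, with these changes:

- Switch to unconditioned EB medium without FGF2, such as DMEM/F12 with 20% KnockOut Serum Replacement and your usual supplements, since conditioned medium also opposes differentiation.
- Use ultra-low-attachment plates, or coat your own with poly-HEMA or 1 to 2% agarose.
- Bring the cells together. Put 3,000 to 10,000 per well in a non-adherent round-bottom 96-well plate and spin at about 200 g for three minutes. For bulk EBs, use about a million cells in 3 ml per well of a six-well plate.
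- Give 10 µM Y-27632 for the first 24 hours only, preferably after dissociating with Accutase.

Your Petri dishes can also work if you use unconditioned medium, no inhibitor and about ten million cells per dish.

You should see aggregates within a day or two. Feed every other day, letting bulk EBs settle in a tube so you don't aspirate them.

If single cells still won't aggregate, lift colonies as large clumps with collagenase IV or dispase. The EBs are less uniform, but they form reliably.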